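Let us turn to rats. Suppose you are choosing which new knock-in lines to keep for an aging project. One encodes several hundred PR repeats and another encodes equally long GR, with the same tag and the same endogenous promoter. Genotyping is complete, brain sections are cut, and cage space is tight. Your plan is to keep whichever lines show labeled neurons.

That rule could discard a working line. Although short, overexpressed polyPR lights up nuclei, long polyPR at endogenous levels can remain invisible while its GR counterpart stains. Switching from tag to repeat antibody may change nothing, because both need accessible epitope in fixed tissue.

Base your decision on quantitative RT-PCR of shared, nonrepeat knock-in sequence and a sandwich immunoassay of SDS-denatured brain, controlled with wild-type and GR animals. Keep a lysate-positive line even if you cannot locate its protein. The evidence is limited and comes from mice, so compare sections with lysate in your rats.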